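Leaf injection is used to rank enzymes by how well they break down plant cell walls. Their pH preferences vary widely, so a common buffer can put a strong enzyme last. Each should be tried in the buffer that suits it.

Benchmarking stem-cell-derived lung cells has a similar trap. Giving them the helper cells required by lung cells from donors makes their identity drift, understating the likeness. In both cases, standardising handicaps some of the entrants.

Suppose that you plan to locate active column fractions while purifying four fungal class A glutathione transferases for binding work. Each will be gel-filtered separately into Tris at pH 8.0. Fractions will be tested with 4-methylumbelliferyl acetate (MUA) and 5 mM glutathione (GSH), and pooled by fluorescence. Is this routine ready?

One detection mixture is serving several proteins, and will overlook any that it disfavours. GSH is the counterpart of the common buffer or helper cells, so a good peak could go down the sink.

Revise the routine, because these transferases can cleave MUA slowly on their own, and GSH enhances some while making others undetectable.

1. Assay fractions with and without 5 mM GSH, using 200 µM MUA for an hour.
2. Aim for 2 µM enzyme, as nanomolar amounts may look inactive.
3. Compare each condition with its own enzyme-free blank, and accept activity in either.
4. Measure ligand binding in the pooled protein by inhibition of the GSH-free reaction.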